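When does thoroughness start to cost material? DNA origami, in which strands fold into designed shapes, is often cooled for days, although a few hours at the right temperatures can suffice. The remaining warm time largely produces aggregates, probably from completed shapes adhering to each other.

Likewise, detergent is routinely used to free cell nuclei. In frozen shrimp digestive gland, thawing in buffer has already freed them, and detergent can leave them unusable, probably through direct attack. Both routines keep working on something that is already finished.

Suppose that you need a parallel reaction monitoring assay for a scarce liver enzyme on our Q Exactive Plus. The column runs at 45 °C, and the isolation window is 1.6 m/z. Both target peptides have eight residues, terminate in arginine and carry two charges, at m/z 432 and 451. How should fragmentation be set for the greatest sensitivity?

Fragmentation also exposes its product to the treatment that makes it, so overdoing it can reduce recovery. Collision energy stands in for warm time or detergent, and fragments for the shapes or nuclei. The customary normalized energy of 27 converts to 21–22 here and would sacrifice sensitivity, probably by splitting fragments again. These peptides usually need a direct energy of only 10–12.

1. Set direct collision energy to 10, the lowest allowed.
2. Go up by 2 with each injection until signal is clearly lower.
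3. Plot about ten strong fragments, singly and summed. Record a curve that only descends as having its maximum at the instrument limit.
4. Pick a clean quantifier in liver digest, and adopt its best energy, retaining enough qualifier signal to check ion ratios.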